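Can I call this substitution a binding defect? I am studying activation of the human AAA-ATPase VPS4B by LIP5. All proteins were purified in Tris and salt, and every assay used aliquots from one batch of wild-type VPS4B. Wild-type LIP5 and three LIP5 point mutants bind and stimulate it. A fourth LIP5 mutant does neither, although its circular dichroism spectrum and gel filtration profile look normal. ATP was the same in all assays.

Yes, that is the reasonable reading.

Extra care is needed when the variants being compared are themselves AAA-ATPases. They can respond differently to purification without nucleotide, and brief exposure to ATP afterwards may not remove the differences. In that situation, you would prepare each one with and without ADP.

Your substitutions are all in LIP5, which is not a nucleotide-binding enzyme. Every reaction contains the same VPS4B with the same history, and your positive control shows that it can bind and be stimulated. Differences in how the ATPase was purified cannot explain why one LIP5 variant fails, so there is no need for a second purification condition.

Carry on with an ordinary titration of mutant and wild-type LIP5. Include a LIP5-only blank for contaminating ATPase activity, report basal and stimulated rates, and confirm the result with an independent batch of the mutant. If binding remains undetectable, state the highest concentration tested. Your structural checks argue against gross misfolding, so you can say that the substitution impairs binding, though this alone does not prove direct contact.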